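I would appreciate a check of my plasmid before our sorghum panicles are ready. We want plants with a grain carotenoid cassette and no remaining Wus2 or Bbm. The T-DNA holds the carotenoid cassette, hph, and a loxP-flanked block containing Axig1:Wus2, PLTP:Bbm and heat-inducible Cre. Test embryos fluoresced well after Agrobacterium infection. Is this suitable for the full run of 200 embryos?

Yes, use it as built. The weak Axig1 promoter becomes a concern when the morphogenes come in a separate culture, because WUS protein must then stimulate neighbouring cells that received only the trait. That arrangement calls for a strong promoter such as PLTP. Your Wus2 sits on the same T-DNA as the carotenoid cassette, so the cell you want to regenerate makes its own supply, and Axig1 suffices. Infect as usual, induce Cre before regeneration, select on hygromycin, and confirm by PCR that the plants kept the cassette and lost the block.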